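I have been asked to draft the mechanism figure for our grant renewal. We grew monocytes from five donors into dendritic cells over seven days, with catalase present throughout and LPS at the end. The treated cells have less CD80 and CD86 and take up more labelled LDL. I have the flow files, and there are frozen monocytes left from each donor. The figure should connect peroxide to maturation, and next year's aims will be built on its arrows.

A quick sketch would show catalase lowering oxidants inside the cell, and that arrow could be backwards. Over a week, medium H₂O₂ can drop by about a third while the intracellular signal climbs by half or more, apparently because the cells produce more themselves. I need to thaw cells before drawing anything.

First, I will confirm scavenging in the supernatant with Amplex UltraRed and peroxidase. Second, I will stain those same cultures with CellROX and calculate, for each donor, (treated median − treated unstained median)/(untreated median − untreated unstained median). A ratio above one alongside lower medium peroxide would not mean the enzyme failed. I will include a first-day sample, since LDL uptake can shift that soon.

The third step decides the arrow. I will grow cells with and without catalase, giving each arm vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. Starting from 10 µM DPI and 20 nM MitoQ, I will titrate for dimmer but viable cells. If CD86 recovers and LDL uptake falls back, the figure should show increased intracellular oxidants. If the compounds copy or deepen catalase's effect, oxidant loss is the better reading.

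Fourth, I will block LDL uptake and measure oxidants again, because a fall would support drawing a feedback loop. I will also see whether antibodies to LRP1 or the LDL receptor restore CD80/CD86, titrating in both arms since 10–15 µg/mL can depress these markers in controls.

Fifth, I will try glutathione peroxidase, expecting a similar but weaker effect, and add inactivated catalase and an endotoxin test.

The evidence for this rise is thin, so our donors must decide it. CellROX is not specific for H₂O₂, and DPI also hits mitochondrial flavoproteins. The box will therefore read "intracellular oxidant signal", and compensation for lost peroxide gets only a dashed line.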